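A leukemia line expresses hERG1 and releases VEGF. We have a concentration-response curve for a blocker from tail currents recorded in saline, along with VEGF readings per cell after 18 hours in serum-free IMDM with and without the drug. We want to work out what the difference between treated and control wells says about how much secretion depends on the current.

The usual approach reads block off the saline curve, which assumes that the drug is equally potent in medium. Yet much of its effect can disappear there within minutes, without any serum.

Suppose, as a simple model, that a fraction f of secretion is proportional to the current, and that the drug blocks a fraction b in the wells. Treated secretion relative to control is then (1 − f) + f(1 − b), or 1 − fb. The assay reveals only the product fb. Unchanged secretion could mean small f or small b, and replication cannot separate them.

We must therefore measure b independently. Incubate the drug in IMDM for 15 minutes, and with cells for 18 hours, at concentrations from the saline dose to several tens of times higher. Apply these to clamped cells alongside fresh saline solutions and drug-free medium. Then b = 1 − (tail with drug / tail without). Too little is known to predict this value.

Choose doses reaching one where b remains near 1 at 18 hours. Only there does a null imply small f. Any decrease should track b, and raised doses need specificity controls.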